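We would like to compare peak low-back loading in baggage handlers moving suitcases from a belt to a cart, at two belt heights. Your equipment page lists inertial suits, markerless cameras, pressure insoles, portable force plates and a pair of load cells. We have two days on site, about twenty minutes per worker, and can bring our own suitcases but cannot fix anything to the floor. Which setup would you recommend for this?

We'd use the inertial suits, with the load cells built into the handles of your test suitcase. This gives top-down L5/S1 loading with free foot movement and captures pulling from the belt, which suitcase mass alone misses. Using mass alone can also inflate peaks while the belt or cart still carries some weight, though that may not hold for your task.

- Allow ten minutes for fitting and calibration, then record five transfers per height in counterbalanced order.
- Use a fixed mass, around 15 to 20 kg, and keep the cart position constant.
- Calibrate away from steel and motors, and synchronise by tapping the handle with a sensor-wearing hand.

Markerless cameras on tripods are better if fitting takes too long and sightlines are clear. Portable plates suit lifts without stepping but need a level surround, and insoles miss horizontal forces.

Rehearse beforehand, checking that the cells capture off-axis pulls and workers use only the instrumented handles. Compare measured and mass-based peaks then, before relying on mass as a fallback.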